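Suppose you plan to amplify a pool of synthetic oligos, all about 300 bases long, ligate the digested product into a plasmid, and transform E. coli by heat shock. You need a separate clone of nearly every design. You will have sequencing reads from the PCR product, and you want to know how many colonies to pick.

**What does a picking simulation from those reads tell you?**
It gives a best case. Cloning skews even balanced, equal-length pools, so recovery falls short by roughly ten percentage points to nearly half the pool.

**Will extra picking close the gap?**
It recovers few of the severely depleted designs, because they are so rare on the plates.

**What should set the number?**
Scrape and sequence far more colonies than you will pick, saving sister plates. Simulate picking from those frequencies, counting unseen designs as missing, and pick enough to meet your target on that forecast.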